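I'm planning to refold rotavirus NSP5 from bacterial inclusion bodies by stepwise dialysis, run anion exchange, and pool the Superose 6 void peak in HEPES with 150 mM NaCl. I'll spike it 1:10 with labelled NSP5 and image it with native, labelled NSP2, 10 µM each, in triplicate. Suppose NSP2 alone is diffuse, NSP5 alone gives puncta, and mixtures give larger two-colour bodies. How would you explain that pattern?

The tempting explanation is that NSP5 condenses by itself and recruits NSP2 into larger droplets, as in viroplasms. Before accepting that, I want to know what is in the pooled fraction. NSP5 is about 22 kDa, and its roughly decameric assemblies come to a few hundred kilodaltons. Even allowing for disorder, those should elute well within the range of Superose 6, which fractionates up to about 5 MDa. Pooling the void therefore selects very large material and leaves the ordinary oligomers behind. After refolding from inclusion bodies, that most likely means aggregates.

Could they account for the images? They would need to be a substantial share of the sample, and here the pooling step makes them potentially most of it. Such particles could cluster and pick up labelled NSP5, giving puncta. NSP2 is a multivalent octamer that binds NSP5, so it could coat and crosslink them into larger two-colour bodies while staying diffuse alone. That reproduces all three observations without liquid phase separation.

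I also wonder about bacterial nucleic acid. Anion exchange may remove much of it, but any surviving large nucleoprotein complexes would run in the void too. Both proteins bind RNA, so it could bridge them. An A260/A280 near 0.6 would be reassuring, whereas a value approaching 1 or above, after allowing for scattering, would suggest contamination.

My likeliest reading is that NSP2 is binding and clustering preformed NSP5 aggregates, possibly containing nucleic acid. The pattern wouldn't establish that either NSP5 or the pair phase-separates. I would treat with nuclease, repurify with a high-salt wash, and pool the included oligomer peak, checking it by light scattering and revising the refolding if there is none. If that material is diffuse alone after a hard spin, yet forms round droplets with NSP2 that fuse, recover after photobleaching and dissolve on dilution, I would accept co-condensation.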